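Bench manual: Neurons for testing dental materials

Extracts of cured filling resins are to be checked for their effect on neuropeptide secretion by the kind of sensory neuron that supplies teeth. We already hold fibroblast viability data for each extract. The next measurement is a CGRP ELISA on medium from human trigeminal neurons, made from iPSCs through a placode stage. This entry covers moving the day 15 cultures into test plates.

1. Keep the flat cells around the placodes. Cutting placodes out looks cleaner, but their neurons stop making CGRP, apparently for want of a signal from those neighbors. An irritating resin could then seem inert.
2. Use Accutase to bring everything gently to single cells, so both populations transfer.
3. Plate the mixture at 200,000 cells/cm², using Matrigel and medium containing 2 µM forskolin to aid survival.
4. From day 55, verify that inflammatory soup increases CGRP before trusting a negative extract. The method has little replication, and dental use needs its own validation.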